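A microbiologist would naturally assume that a draft genome of almost full length contains almost every transfer RNA gene. With short, unpaired reads, half can be missing, because the repeats housing them fall out during assembly at any depth. A reassuring total says little about sequences that a method handles badly.

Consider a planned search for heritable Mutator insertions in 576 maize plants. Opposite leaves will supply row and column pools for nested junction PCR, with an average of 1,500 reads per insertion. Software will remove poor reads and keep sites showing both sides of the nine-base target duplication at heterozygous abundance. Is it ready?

Again a generous average is being trusted to cover every member of a mixture, although recovery can vary with sequence. The vulnerable members here are individual junctions, probably because their repeats and flanks affect amplification and alignment. Around a quarter of sites may show one end only, and counts mostly reflect recovery, so the software would reject real insertions.

The genome's remedy is longer reads, but here a new filter suffices, since an insertion's yield repeats between pools. Remove both conditions, add the ends together, and normalise for each pool's total reads. Keep sites above background in exactly one row and one column, without demanding closely matched counts, then test progeny, including those of weak calls.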